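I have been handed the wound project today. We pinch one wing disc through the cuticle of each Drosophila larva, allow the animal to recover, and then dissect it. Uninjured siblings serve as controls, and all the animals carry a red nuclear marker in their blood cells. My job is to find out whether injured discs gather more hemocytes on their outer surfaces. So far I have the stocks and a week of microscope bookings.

I should titrate the washes before comparing anything. My instinct is to skip them and save every cell, but hemocytes stick loosely to any disc, and that erratic background could bury a response. If recruited cells grip harder, greater loss from controls is the very signal I want.

I will fix for 30 minutes in 4% paraformaldehyde at room temperature. Then I will mount injured discs, uninjured discs and a known recruiting genotype after each of zero to five 10-minute washes, rotating gently in PBS with 0.1% Tween-20. On a plot of count against washes, I want the point where uninjured counts are low and steady while the positive control keeps cells, probably three or four. If everything ends up bare, I have probably been too rough.

I will apply that protocol unchanged to fresh larvae and report wash-resistant surface hemocytes, with wash number, duration and agitation. The idea comes from cell competition, where labs have mixed results, so my curve must show whether it suits wounds.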